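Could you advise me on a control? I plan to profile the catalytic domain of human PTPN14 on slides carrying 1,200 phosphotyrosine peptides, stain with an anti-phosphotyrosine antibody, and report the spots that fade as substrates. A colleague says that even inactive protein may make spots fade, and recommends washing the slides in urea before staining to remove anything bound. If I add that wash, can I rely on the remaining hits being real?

No. The wash is worth trying when you suspect that bound protein is covering the epitope, but it is not an established cure for false hits. The warning about inactive protein rests on thin evidence from the tyrosine phosphatase XopH. Its C267A mutant is inactive in solution yet may give more array hits than the active enzyme, for reasons unknown. Neither form of XopH hides the epitope, so masking does not explain that case. Washed or unwashed, your slides report antibody binding, and only product formation establishes a substrate.

Here is how I would proceed.

1. Treat two slides with buffer, two with active PTPN14 and two with a catalytic mutant. Match the protein concentrations, for example at 10 µg/mL for 2 hours. You need separate slides because repeated spots cannot show how much one slide differs from another.

2. Compute loss as 1 − (treated signal / buffer signal). Use a single cutoff, such as 70%, throughout, and score one buffer slide against the other as well.

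3. If buffer produces hits or the pairs disagree, fix staining and normalization before continuing. If hits appear with active PTPN14 alone, go to step 5.

4. Bring in the urea if mutant hits recur. Before staining, try 6 M and then 3 M for 20 minutes each, on the buffer slides too. Signal that comes back indicates masking. If it stays low, test whether the mutant preparation forms product in solution.

5. Obtain soluble versions of your hits, a randomly picked non-hit and a known substrate. Incubate them with PTPN14 at 0.5–50 µM peptide, and stop samples at several times from 1 to 120 minutes with trifluoroacetic acid at 1% final. Quantify the phosphorylated and dephosphorylated forms by HPLC.

Spend most of your effort on that last step. Name as substrates the peptides that yield product, and list the untested hits as candidates.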